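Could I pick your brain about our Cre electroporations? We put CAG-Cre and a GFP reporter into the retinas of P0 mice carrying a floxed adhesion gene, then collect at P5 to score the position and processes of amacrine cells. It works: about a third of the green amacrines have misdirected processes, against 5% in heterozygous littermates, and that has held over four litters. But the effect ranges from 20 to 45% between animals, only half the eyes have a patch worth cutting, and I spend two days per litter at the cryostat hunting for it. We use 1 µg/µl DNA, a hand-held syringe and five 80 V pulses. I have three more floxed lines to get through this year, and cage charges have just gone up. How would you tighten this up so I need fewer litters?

I'd start by screening for GFP before embedding. Check each eyecup under a fluorescence dissecting scope, discard the blanks, and trim around the patch so you reach it in the first sections. That should save most of your cryostat time. Then, to save litters:

1. Make the injections consistent. Use a pressure injector and glass needle, or a mounted blunt Hamilton, to deliver 0.3 to 0.5 µl subretinally with Fast Green. Record which pups get a good bleb, and keep your pulses, with the positive paddle over the injected eye.
2. Raise total DNA to 2 to 4 µg/µl with extra reporter, holding Cre steady because excess can be toxic.
3. Switch to a Cre-dependent reporter such as CALNL-GFP, so every green cell has seen Cre. Check protein loss once by staining, if you have an antibody.
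4. Breed flox/flox to flox/+ so every pup is useful, and genotype before cutting.
5. Score blind at matched eccentricity, aiming for 100 cells per animal. With only 40 cells, sampling alone could produce most of your 20 to 45% spread.

For an effect this large, five or six animals per genotype should do, probably two or three litters per line, though subtler phenotypes will need more. Practise the new injection on wild-type CD1 pups first.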